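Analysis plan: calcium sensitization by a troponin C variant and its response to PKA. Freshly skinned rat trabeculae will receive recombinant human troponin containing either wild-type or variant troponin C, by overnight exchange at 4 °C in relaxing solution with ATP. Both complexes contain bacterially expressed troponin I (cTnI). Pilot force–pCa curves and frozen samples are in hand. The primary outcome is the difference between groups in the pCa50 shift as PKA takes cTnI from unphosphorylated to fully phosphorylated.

Every trabecula will be treated with lambda phosphatase after exchange, immediately before its baseline curve. Exchange alone can leave around 1 mol Pi/mol cTnI, because some native protein remains and retained kinases probably phosphorylate the incoming protein in the cold. Even monophosphorylation can lower calcium sensitivity, so both PKA shifts could shrink and hide a group difference. Treating earlier would allow rephosphorylation overnight.

1. We will mount each exchanged trabecula and remove ATP with three washes in rigor buffer (in mM: 25 imidazole, 153 potassium propionate, 1.5 MgCl₂, 10 EGTA and 1 DTT).
2. Three washes will follow in that buffer with 1 mM MnCl₂ and no EGTA, since the enzyme needs free manganese.
3. We will incubate in the manganese buffer with 3,000 units/mL lambda phosphatase for one hour at room temperature.
4. After three ten-minute washes in relaxing solution, we will set sarcomere length, promptly record the baseline, apply PKA and record again.

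Phos-tag Western blots will cover fresh, exchanged, dephosphorylated and PKA-treated trabeculae, plus time-matched controls without PKA. Phosphorylation will be calculated from band intensities as (1P + 2 × 2P)/(0P + 1P + 2P), with a baseline target below 0.1. Standards from both species are required because monophosphorylated human cTnI comigrates with unphosphorylated rat cTnI.

The exchanged fraction, f, will come from the slower-migrating human troponin T band. Phosphorylation after exchange above (1 − f) × P, where P is the fresh level, will suggest kinase activity. These checks matter because the mechanism is inferred from limited evidence, and the target is based on unexchanged tissue.

Each shift will be calculated against that trabecula's own dephosphorylated baseline before groups are compared. Because the phosphatase also acts on myosin-binding protein C, troponin T and the regulatory light chain, we will not attribute the shifts solely to cTnI.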